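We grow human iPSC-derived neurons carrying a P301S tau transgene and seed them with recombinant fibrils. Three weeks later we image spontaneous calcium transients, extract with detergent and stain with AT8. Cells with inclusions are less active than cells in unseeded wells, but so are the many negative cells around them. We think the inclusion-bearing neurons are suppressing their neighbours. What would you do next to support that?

First find out whether those neighbours have pathology of their own. In P301S transgenic mouse neurons, seeding can cause widespread diffuse and punctate AT8 staining that disappears with extraction. Such cells could mimic suppression by neighbours. The evidence is limited and laboratories disagree, so test this in your human line.

Fix seeded and unseeded wells in 4% paraformaldehyde with no detergent. Only then permeabilise and stain for AT8 and a neuronal marker, imaging faint neurites at matched settings.

If AT8 distinguishes the wells, repeat your recordings with this stain. Take provisional thresholds from the unseeded 95th to 99th percentiles, and vary them. Blind to activity, score inclusions, early pathology without inclusions, and baseline staining throughout the cell. Compare these groups within wells. If AT8 is high irrespective of seeding, score just inclusion status with MC1, pFTAA or extraction.

Include wild-type neurons with and without fibrils, and compare your negative neighbours with unseeded P301S cells again. A deficit confined to stained cells would weaken your interpretation. A remaining deficit could mean network effects or pathology your stain misses.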